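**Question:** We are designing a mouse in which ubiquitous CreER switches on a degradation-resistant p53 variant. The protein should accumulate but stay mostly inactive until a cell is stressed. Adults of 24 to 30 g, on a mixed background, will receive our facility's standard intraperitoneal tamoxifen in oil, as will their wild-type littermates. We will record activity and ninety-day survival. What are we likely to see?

**Best answer:** Your design assumes that the animals are unstressed at baseline, yet they reach that baseline through a series of injections. If you build something to respond strongly to a trigger, the steps used to set it up may provide the trigger. Comparators put through the same steps reveal nothing, because they were never on that hair trigger.

The variant would be piling up in intestinal cells while oil and drug surround the bowel. I would therefore watch for early diarrhea and weight loss confined to mutants. The survival curve might then suggest that stable p53 is fatal by itself, even if the mice could otherwise live with it.

Nobody can promise that outcome for a new allele. The precedent is E3-dead MDM2, which also leaves p53 poised, and the evidence there is sparse. Intraperitoneal induction can cause severe intestinal injury in that line, whereas matching subcutaneous doses can be tolerated with comparable recombination. Local stress is the probable reason, but oil, local drug exposure and absorption rate haven't been disentangled.

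Before the survival cohort, get approval for a small subcutaneous pilot: 3 mg on day 1, then 2 mg daily through day 4. Take daily weights, and assess gut histology, recombination and p53 at days 5 and 10. If mutants fall ill around induction, test both routes at equal dose and switching before describing the variant as lethal.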